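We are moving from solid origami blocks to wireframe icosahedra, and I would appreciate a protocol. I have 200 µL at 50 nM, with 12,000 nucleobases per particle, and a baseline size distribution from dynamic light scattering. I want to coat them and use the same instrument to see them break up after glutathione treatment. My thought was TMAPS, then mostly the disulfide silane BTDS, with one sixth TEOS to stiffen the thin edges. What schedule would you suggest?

Take the TEOS out first. Whatever stiffness it adds comes from bonds that glutathione cannot cut. Because it seems to deposit faster than bulky BTDS, even one sixth could give the edges a permanent casing. You would then see an unchanged size and have no way to tell from scattering why a mostly disulfide recipe had failed. BTDS alone grows slowly, so allow much more reagent and several days.

1. Work out the nucleobase amount. Your 10 pmol of particles contain 120 nmol. Use separate stock for controls, or scale the following doses down.
2. Add 720 nmol of TMAPS, which is six equivalents.
3. Add 15 µmol of neat BTDS, which is 125 equivalents, and keep the tube rotating for four days. A few hours will not be enough.
4. Prepare a permanent control from primed particles with 15 equivalents of TEOS for six hours, and save some uncoated particles.
5. Incubate aliquots for three hours in the presence or absence of freshly made 10 mM glutathione, and wash them.
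6. Challenge every sample with magnesium-free Tris-acetate-EDTA for three hours or longer. Take your decisive readings afterward, since reduction can leave silica on particles that are no longer protected.
7. Confirm the readings by gel or electron microscopy, because a few silica aggregates can dominate scattering.

You want breakup in just the uncoated and reduced BTDS samples. Some wireframes tolerate low magnesium, so make sure the uncoated ones really fail, or the challenge tells you nothing. Should unreduced BTDS particles break, extend growth and add more precursor.

Support for the warning about blends is thin, and other groups have had mixed results. Your geometry may differ, so run a small blended sample in parallel and see whether it opens.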